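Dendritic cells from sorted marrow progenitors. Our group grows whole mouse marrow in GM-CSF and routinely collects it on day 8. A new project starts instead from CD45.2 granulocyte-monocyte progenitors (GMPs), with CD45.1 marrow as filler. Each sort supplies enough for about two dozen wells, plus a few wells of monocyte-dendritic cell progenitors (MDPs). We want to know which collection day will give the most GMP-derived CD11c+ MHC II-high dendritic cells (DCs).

Allow three weeks for the GMP wells. Their DCs peak after the second week, apparently because the cells must first pass through several precursor stages. Day 8 suits the faster MDP lineage, and stretching it to day 10 will not close the gap.

1. Seed 500–1,000 progenitors with 50,000 filler cells per well in 48-well plates. The different CD45 alleles let you distinguish donor DCs from filler DCs.
2. Replace half the medium with fresh GM-CSF medium every three to four days to sustain the culture through day 21. Do not try to hurry it. Doubling the input leaves the delay intact, and GM-CSF above roughly 10 ng/mL reportedly changes yield but not timing.
3. Harvest the MDP wells around day 7, when they peak. Keep the GMP wells even if DCs are scarce, since that is normal at one week.
4. Count replicate GMP wells on days 7, 14, 17 and 21. Calculate yield as live cells × donor fraction × DC fraction among donor cells. Choose the day by this number, because percentages can rise while numbers fall. If you cannot spare wells, plan one harvest within days 16–21.
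5. Collect floating and loosely attached cells by gentle pipetting alone, which leaves adherent macrophages behind.
6. Sort live CD45.2+ CD11c+ MHC II-high cells. Exclude macrophage-like cells and MHC II-intermediate precursors, which also arise from the donor.
7. Stain for CD32b after checking that your CD16/32 block does not mask it. Late GMP-derived DCs should be mostly positive and early MDP-derived DCs mostly negative. Keep the congenic gate, because MDP-derived DCs also express CD32b by day 21.

This schedule rests on one laboratory's work with GM-CSF-conditioned medium, so confirm the peak in your own medium. Do not assume it holds with FLT3 ligand, added IL-4 or human cells.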